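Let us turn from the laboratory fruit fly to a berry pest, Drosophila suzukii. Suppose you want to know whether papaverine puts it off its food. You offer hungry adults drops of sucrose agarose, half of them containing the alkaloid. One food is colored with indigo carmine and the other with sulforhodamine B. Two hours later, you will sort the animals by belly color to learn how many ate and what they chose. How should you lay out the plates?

Put the red sulforhodamine B in the papaverine food at 0.5 mg/mL, and the blue indigo carmine in plain sucrose at 0.25 mg/mL. Do that on every test plate, alternating only the positions.

Your instinct will be to exchange the colors on half the plates. But papaverine makes indigo carmine less visible over time. Think about an animal that eats blue papaverine food. If it ate nothing else, you may call it unfed. If it also ate red sucrose, you may say it chose sucrose alone. You get too much avoidance and too few feeders, and averaging with the good plates only halves the error.

Your preference index is (red − blue)/(red + blue + purple), so avoidance is negative. Report the colored fraction too, and require at least 50% per plate. To measure any liking for the dyes themselves, run separate plates of red against blue sucrose.

The evidence for fading is qualitative, so check your own food. Prepare each dye with and without your top dose, and compare the colors fresh and after the full storage and feeding time.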